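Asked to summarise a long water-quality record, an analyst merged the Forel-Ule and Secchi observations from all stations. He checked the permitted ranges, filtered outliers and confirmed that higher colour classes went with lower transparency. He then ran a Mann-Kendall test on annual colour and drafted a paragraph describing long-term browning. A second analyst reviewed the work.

None of these checks shows that the whole scale was always available. Crews with the Forel tubes (1-11) but no Ule tubes (12-21) produce legal values that can still track transparency. Adding Ule midway creates a step, which alone can yield a Kendall tau of about 0.5.

Restore the filtered readings, resolve any separate Ule numbering and plot the classes by year. Then concentrate on turbid water, taking a Secchi depth of at most 2 m as an adjustable starting point. Each year should contain roughly n × p readings above 11, with n its turbid sample count and p the corresponding proportion in full-scale years. A near absence where many are due indicates probable capping, documented or otherwise. Look also for crowding at 11 and unexplained gaps.

Discard such periods completely, rerun the test from the onset of regular Ule use, and show both trends. Because green blooms can also be turbid, check the diagnosis within station, season and Secchi depth. If the remaining record is too short, withdraw the colour claim and test transparency.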